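At first glance I'd have taken two related antifungal peptides to need the same dose increase on moving from buffer to growth medium. In fact one can weaken sharply while the other holds, probably owing partly to salt tolerance, so a shared correction overdoses the tolerant one.

Then there are the mice. The chamber temperature that brings C57BL/6J to fever range takes C58/J beyond it, although C58/J is cooler at rest. Hyperactivity might be responsible, but that is untested.

Both rules treat one member's response as if it belonged to the whole family. Now for my own job.

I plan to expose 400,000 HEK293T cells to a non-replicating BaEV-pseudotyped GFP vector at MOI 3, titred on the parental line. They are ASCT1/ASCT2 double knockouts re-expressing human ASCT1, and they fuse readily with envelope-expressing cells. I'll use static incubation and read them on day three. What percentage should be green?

Poisson arithmetic says 95%, but that gives ASCT1 the efficiency of its relative ASCT2, which dominates the parental titre. The forecast will be high, and I might wrongly blame the stock. Fusion is a false comfort, like the mice's resting temperature, because it doesn't predict the response I need.

Human ASCT1 alone is known to admit BaEV vectors roughly a thousandfold less efficiently, or worse. I should expect about 0.05–0.3%, varying by clone. I'll run several doses beside parental and unrescued cells, subtract the unrescued background, and collect at least 200,000 events to see about 100 positives. If I need a mostly green culture, I'll switch to VSV-G.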